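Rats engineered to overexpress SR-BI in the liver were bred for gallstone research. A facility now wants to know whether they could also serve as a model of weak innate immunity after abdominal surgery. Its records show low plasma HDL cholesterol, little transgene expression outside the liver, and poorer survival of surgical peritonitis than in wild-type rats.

**1. Why do these records fall short of establishing an immune defect?**

In mice, liver-directed SR-BI overexpression can strip resting adrenals of nearly all lipid and limit corticosterone during sepsis, although the glands scarcely express the transgene. The liver probably diverts their HDL cholesterol. That evidence is narrow and may not transfer to rats, so the facility must check directly.

**2. What should be measured first?**

Stain adrenal cryosections with Oil Red O before sepsis and 24 hours into it, and calculate 100 × droplet area / cortical area. Also compare corticosterone between septic transgenic and wild-type rats. Neither low HDL nor partial lipid loss proves insufficiency.

**3. Which survival comparison tests the explanation?**

Split each genotype into vehicle and glucocorticoid-plus-mineralocorticoid arms, using doses suitable for rats. Compare treated animals with vehicle animals of the same genotype, because converging curves could merely reflect steroid harm to wild-type rats. Improvement alongside depleted lipid and deficient corticosterone supports an adrenal contribution. No improvement points toward other causes.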